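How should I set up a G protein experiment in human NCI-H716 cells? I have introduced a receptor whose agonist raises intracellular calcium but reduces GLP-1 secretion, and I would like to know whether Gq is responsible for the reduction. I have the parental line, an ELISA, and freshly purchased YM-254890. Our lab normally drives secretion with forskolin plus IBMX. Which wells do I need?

Most people would add YM to their usual forskolin/IBMX assay and look for secretion to recover. The trouble is that, in mouse GLUTag cells, YM lowers that response all by itself. It can therefore lift your receptor's inhibition while imposing its own, leaving you with no apparent rescue. Dropping to 100 nM doesn't cure this, and forskolin alone is also suspect. The mechanism is unknown and the evidence is limited to that line and inhibitor, so check your cells as follows.

1. Screen stimuli with and without YM, with no agonist present, and pick one that is spared. This matters most. Try 300 nM PMA first, a phorbol ester that activates protein kinase C downstream of Gq and is unaffected in GLUTag cells. A less established option is 50 mM KCl.

2. Find the smallest YM dose that almost fully blocks your agonist's calcium signal. Begin around 100 nM, preincubate for 15–30 minutes, and make sure 15 mM KCl still gives its normal calcium response.

3. Plate basal, stimulus, and stimulus-plus-agonist wells, all with and without YM, for both receptor and parental cells. Recheck that stimulus-only release holds up at your final dose.

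4. Make sure you can still see inhibition. Under PMA, agonist effects may be small and constitutive inhibition may vanish. If yours disappears, try KCl. If only forskolin/IBMX works, your conclusion is tentative until confirmed genetically.

5. Work out 100 × (stimulus-plus-agonist release / stimulus-only release − 1) for vehicle and YM separately, over independent repeats. Movement toward zero with YM points to Gq, and no change despite confirmed block points away. Look at raw values too, because ratios won't fully rescue a badly depressed denominator.

6. Check Gi/o alongside, using overnight pertussis toxin at 100 ng/mL and 1 µM somatostatin as the control inhibitor. Forskolin/IBMX tolerates the toxin in GLUTag cells, but verify that in yours. Keep secretion as the readout, since even cAMP can rise while release falls.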